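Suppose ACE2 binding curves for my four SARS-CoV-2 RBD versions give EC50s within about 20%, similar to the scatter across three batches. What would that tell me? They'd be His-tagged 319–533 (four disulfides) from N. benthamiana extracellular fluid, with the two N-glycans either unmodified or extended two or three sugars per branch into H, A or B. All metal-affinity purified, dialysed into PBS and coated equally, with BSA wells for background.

ACE2 recognises a surface that depends on the RBD being properly folded and disulfide-bonded. Your two glycans, at N331 and N343, lie outside that surface, and with equal coating the EC50 gives a reasonable comparison of apparent affinity.

I did wonder whether extending the glycans could alter the fold and muddle the comparison. But those sugars are added in the Golgi, after the domain has folded and formed its disulfides in the ER, and they sit at the flexible outer ends of existing chains. You would also have no binding difference for a conformational change to explain. To hide a real sugar effect, it would have to cancel it almost exactly in H, A and B alike, which is far-fetched.

A 20% spread that matches your batch scatter would therefore mean that all four versions bind ACE2 equally well within the assay's resolution. The binding surface is intact, and adding H, A or B neither helps nor hinders binding measurably.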